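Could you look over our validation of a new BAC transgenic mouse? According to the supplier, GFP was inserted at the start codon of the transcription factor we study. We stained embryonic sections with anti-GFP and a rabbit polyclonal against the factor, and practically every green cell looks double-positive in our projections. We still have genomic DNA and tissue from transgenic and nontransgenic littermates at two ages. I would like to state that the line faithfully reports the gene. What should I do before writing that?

First establish what your polyclonal is binding. A construct described as a start-codon insertion can retain native coding sequence in frame with GFP, and a couple of dozen residues can be enough for strong recognition. You would then see almost complete overlap even if GFP were in the wrong cells. The first two steps below matter most, because further counting cannot expose this.

1. Compare transgenic and nontransgenic sections in single confocal planes. If a normally nuclear stain fills the cytoplasm and traces GFP in transgenics, suspect reporter detection. Image at higher gain too, since overlooking dim endogenous staining inflates coverage.

2. Amplify the junction from your genomic DNA, with one primer in the 5′ untranslated region and one in GFP. Sequence the product, translate it and compare any native residues with the immunogen.

3. If there is a fusion, express it in cells that lack the factor and apply your polyclonal. Staining that follows the fusion shows recognition. Include plain GFP, and a sample without anti-GFP, to control for bleed-through and secondary cross-reactivity.

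4. If the fusion is recognized, drop the overlap as evidence. Choose an independent cell-type marker, M. Stain nontransgenics for M and the factor, and age-matched transgenics for M and GFP.

5. Taking X as the factor or GFP, calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+), where N is the cell count. Compare both between groups at ages spanning a change in the native pattern. A faithful reporter should follow that change.

Matching fractions support agreement between populations. For a cell-by-cell claim, use an antibody against a region missing from the fusion, or in situ probes against RNA missing from the transgene transcript.

If the reporter carries none of the antibody's epitopes and staining matches the nontransgenic pattern, ordinary double-positive counts will serve.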